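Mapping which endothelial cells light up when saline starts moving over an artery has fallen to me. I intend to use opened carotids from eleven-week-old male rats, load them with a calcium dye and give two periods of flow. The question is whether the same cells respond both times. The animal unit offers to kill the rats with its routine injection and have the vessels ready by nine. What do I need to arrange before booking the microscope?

The injection comes first, because it could cost me nearly the whole signal. Euthanasia with Pentoject, a sodium pentobarbital product, almost abolishes flow-evoked endothelial Ca²⁺ signalling in excised rat carotids, even after washing. My instinct would be to check the tissue with acetylcholine, but about nine in ten cells still respond to that. I would pass the artery as healthy and map its silent cells as naturally insensitive to shear.

CO₂ leaves the flow response normal. Euthatal at 200 mg/kg intraperitoneally also preserves it, so a request that just says "pentobarbital" is too vague. My sequence will be as follows.

1. I will have the rats killed by approved CO₂ overdose.
2. I will make fresh saline at pH 7.4 containing (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂. Leaving out pyruvate costs about a quarter of the peak, although including it does not rescue Pentoject tissue.
3. I will pin each carotid open and load it for 30 minutes at 37 °C with 5 µM Cal-520/AM, 0.02% Pluronic F-127 and 0.35% DMSO.
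4. After washing, I will let it equilibrate for 30 minutes at room temperature.
5. I will mount it face down on 200 µm spacers in a chamber 1.5 cm wide.
6. I will record at 10 Hz during flow at 1.5 ml/min, repeat after 20 minutes and finish with 100 nM acetylcholine.

Arteries that answer both stimuli go into the maps. Failure of both sends me to damage or dye loading. Failure of flow alone sends me to perfusion and pyruvate, then to shear and the preparation.

Today I will decline the routine injection and write CO₂ on the request for every rat in the series.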